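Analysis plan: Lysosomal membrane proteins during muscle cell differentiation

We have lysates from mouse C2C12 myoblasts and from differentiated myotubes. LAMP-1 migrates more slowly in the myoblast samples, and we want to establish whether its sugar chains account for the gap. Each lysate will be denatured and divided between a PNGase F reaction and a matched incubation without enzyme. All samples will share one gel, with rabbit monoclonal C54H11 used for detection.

We will use the standard comparison of band positions. It would be at risk if we were detecting mouse LAMP-2 with GL2A7, whose signal is expected to vanish after PNGase F, although reports disagree and a pilot digest is needed to check. Our target is LAMP-1, and C54H11 recognizes it after digestion, so no substitute is required. We will estimate each band's mass from the ladder and calculate the gap between cell states before and after treatment. If the gap closes, we will attribute it to N-glycosylation.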